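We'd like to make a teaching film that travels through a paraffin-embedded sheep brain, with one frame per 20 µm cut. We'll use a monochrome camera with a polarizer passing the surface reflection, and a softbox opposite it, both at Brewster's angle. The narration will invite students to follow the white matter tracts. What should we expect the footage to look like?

You will be filming the shine on an object in the hope of showing its structure. Shine tends to reveal scratches, and probably overwhelms the dimmer light that differs between the materials underneath. For a wax-embedded brain at exactly Brewster's angle, that means conspicuous knife stripes across washed-out anatomy. Your students would see each cut surface with little interference from below, but would struggle to follow a tract.

You can recover the anatomy by placing the softbox slightly off that angle. Stop at a face showing cortex and white matter, leave the camera and polarizer alone, and lift the light a few degrees while aiming it down at the block. Take stills at several positions. If deeper structures start to appear through the wax, come back, or the film will show them before the knife reaches them. Settle for clear tissue with a few stripes, and hold that setting throughout.

Record the narration afterward. Gray and white matter can trade places in brightness when the light moves, so find a known tract such as the corpus callosum in the final footage before telling students whether to follow the light or the dark regions.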